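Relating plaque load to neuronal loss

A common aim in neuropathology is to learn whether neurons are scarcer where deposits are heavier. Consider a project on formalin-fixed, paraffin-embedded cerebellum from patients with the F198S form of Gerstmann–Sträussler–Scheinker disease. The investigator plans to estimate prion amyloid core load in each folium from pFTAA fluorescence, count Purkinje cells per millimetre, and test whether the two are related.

Such a correlation is useful only if the load really represents cores, and here it would not. The oligothiophenes pFTAA and HS-84 fail to light prion protein (PrP) amyloid cores in this material. They light the surrounding rim, so the investigator would be relating Purkinje cell numbers to a different deposit.

It is tempting to argue that, where tau and freestanding amyloid-β (Aβ) plaques are absent, anything fluorescent must be PrP. However, Aβ wraps around many of these cores. It is the most plausible source of the signal, although diffuse PrP occupies the same zone.

Obtain core load as follows.

1. Stain an 8 µm section with thioflavin S, which reveals the cores. It binds Aβ too, so a core and its rim may appear as one object.
2. Establish that each candidate contains PrP on the next section. Pretreat with 88% formic acid for 15 minutes at room temperature and apply a mid-region antibody, such as BioLegend 3F4 at 1:500. Avoid antibodies to the protein's ends, which do not detect the cores.
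3. Map Aβ on the other adjoining section with NAB228 at 1:200. The map gives its position, but does not identify a dye's binding partner.
4. Outline the confirmed cores in thioflavin S, using the map to help remove rims. Tabulate rims on their own.
5. For each folium, divide total core area by the tissue area surveyed.

Do not shorten the procedure by measuring the PrP immunostain. It is the correct measure of total PrP burden, but includes diffuse deposits and covers some twenty times more area per plaque.

The dye failure is known for fixed F198S cerebellum, whereas both dyes label A117V neocortical plaques. With other PrP amyloid, check core labelling first. For the present project, test Purkinje cell density against the confirmed thioflavin S core load, accounting for folia that share a donor.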